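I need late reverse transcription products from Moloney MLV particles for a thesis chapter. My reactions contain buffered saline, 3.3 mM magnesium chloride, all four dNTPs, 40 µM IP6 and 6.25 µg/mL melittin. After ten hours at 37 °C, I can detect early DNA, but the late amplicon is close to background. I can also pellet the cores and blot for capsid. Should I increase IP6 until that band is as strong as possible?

Leave IP6 at 40 µM and supplement the reaction with 6.7 mM neutralized ATP, or the same concentration of CTP. Permeabilized MLV makes DNA poorly on dNTPs and IP6 alone under these conditions. Your blot would mislead you, because high IP6, GTP and UTP all preserve cores while leaving synthesis weak. Keep magnesium unchanged, run tubes with and without ATP side by side, and compare late copies, confirming long products by endpoint PCR. That pair matters because the ribonucleotide effect has no known mechanism and may vary with the buffer.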